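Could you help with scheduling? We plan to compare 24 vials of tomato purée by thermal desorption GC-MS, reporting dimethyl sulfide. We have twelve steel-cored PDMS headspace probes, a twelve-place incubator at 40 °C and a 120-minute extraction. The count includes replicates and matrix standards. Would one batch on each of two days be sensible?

That timetable holds provided the sampler leaves your compound intact. Procedures can change susceptible molecules unnoticed, as when hot thiolate, meant to demethylate a sulfur-bearing biaryl, removes a sulfur and closes a ring. Probes like yours, even carbon-containing versions, can miss methanethiol and may overreport polysulfides, possibly because the thiol oxidises on steel. Labs differ on this, so a methanethiol project should check with that thiol spiked alone, and budget 150 minutes at 40 °C for a thin film and one glass-jacketed PDMS bar, sharing still headspace and desorbed together.

But dimethyl sulfide is a stable thioether. It has no S–H bond, and thiol oxidation doesn't produce it. For stable sulfides, a PDMS probe is adequate and often more repeatable. Keep your two 120-minute batches, divide standards and replicates between them, and recondition the probes as usual.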